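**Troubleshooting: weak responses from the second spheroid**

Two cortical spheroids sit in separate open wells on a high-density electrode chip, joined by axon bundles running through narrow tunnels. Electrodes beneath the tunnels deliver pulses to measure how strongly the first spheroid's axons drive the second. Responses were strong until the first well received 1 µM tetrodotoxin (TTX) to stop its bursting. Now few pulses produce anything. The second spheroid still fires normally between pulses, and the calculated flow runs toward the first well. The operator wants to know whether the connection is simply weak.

The stimulating electrodes lie under tunnels that open into the TTX well. Any drug reaching those axon segments blocks the sodium channels that each pulse must activate, and roughly nine in ten responses can be lost. Calculated flow is no guarantee in tunnels packed with axons. Normal spontaneous firing is no reassurance either, because the second spheroid generates it locally.

**Fix.** Replace TTX with glutamate receptor antagonists, which prevent upstream bursts and leave axons excitable even if some drug enters the tunnels.

1. Use a fresh preparation, or wash until evoked responses recover.
2. Record spontaneous and evoked baselines. A starting train is 200 biphasic pulses of ±800 mV, 260 µs per phase, 3 seconds apart, adjusted to the chip's electrode limits.
3. Perform a sham medium exchange and record again to measure the effect of handling.
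4. Add CPP and CNQX to the first well at 50 µM each to block NMDA and AMPA/kainate receptors.
5. Keep the second well's surface about 2 mm higher. Pressure is density × gravity × height difference, giving about 20 Pa. Judge by height, since well shapes vary.
6. Exclude 20 minutes after every exchange, repeat the train, and count spikes per electrode 10–300 ms after each pulse in both wells.

**Verification.** The first spheroid should stop responding while the second continues. If the second fades, check for antagonist leakage. Inspect the first for intrinsic and backward-traveling spikes, which survive this treatment. Persistent bursts may depend on other transmitters.

**Interpretation.** Responses may peak earlier and spontaneous bursting may shift, so examine large and small bursts separately. Call a response monosynaptic only if it is early, time-locked and removed by downstream receptor blockade.

Seepage is an inferred explanation, and the evidence comes from a different device, so confirm the outcome against your own baseline.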